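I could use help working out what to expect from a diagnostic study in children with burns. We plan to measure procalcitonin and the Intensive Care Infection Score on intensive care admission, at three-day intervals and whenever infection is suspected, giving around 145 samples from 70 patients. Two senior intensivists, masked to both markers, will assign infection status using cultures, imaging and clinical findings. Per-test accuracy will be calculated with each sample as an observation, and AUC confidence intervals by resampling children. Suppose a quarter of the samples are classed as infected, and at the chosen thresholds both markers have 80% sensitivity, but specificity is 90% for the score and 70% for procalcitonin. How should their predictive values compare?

I start with what the markers respond to. Procalcitonin rises with bacterial infection, but also with burn injury and surgery, while the score reflects blood-cell changes that sterile inflammation can also provoke. Uninfected children could therefore test positive on either. Those false positives are already counted in the stated specificities, however. If a marker carried no information, its positive predictive value would simply equal the 25% prevalence, and its negative predictive value would be 75%.

I also wonder whether frequently sampled children carry too much weight. With about two samples per child, a few would have to contribute a large share and behave very differently between markers to erase a 20-point specificity gap. That seems unlikely. Both markers are measured on the same samples, the target is per-test accuracy, and resampling children handles the dependence. I would use that resampling for the predictive value intervals too.

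Of 145 samples, roughly 36 are infected and 109 are not. Each marker detects about 29 and misses seven. The score gives about 11 false positives and 98 true negatives, while procalcitonin gives about 33 and 76.

I therefore expect a clearly higher positive predictive value for the score, about 73% versus 47%, and similar negative predictive values, about 93% versus 91%. The score is better for supporting a diagnosis of infection, while a negative result on either leaves roughly a 7–9% chance of it. These figures apply per test, at this prevalence and mix of routine and suspicion-driven sampling.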